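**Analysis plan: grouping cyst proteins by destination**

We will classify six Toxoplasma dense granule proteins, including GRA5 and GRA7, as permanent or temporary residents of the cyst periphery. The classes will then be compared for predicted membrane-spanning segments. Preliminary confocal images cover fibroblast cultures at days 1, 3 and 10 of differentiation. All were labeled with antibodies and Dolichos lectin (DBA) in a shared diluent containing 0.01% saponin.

Classes will be assigned from new preparations. Prolonged saponin can extract GRA5 from older cysts while leaving GRA7, so the preliminary images could group proteins by detergent tolerance. A shared diluent cannot prevent this, because sensitivity itself changes with age.

The primary preparation will receive 0.01% saponin once, for 10 minutes, after fixation and quenching. Blocking, antibody, lectin and wash solutions will contain no detergent.

Because this leaves walls DBA-negative on days 1 to 3, every protein and age will also have coverslips blocked for 30 minutes and stained in either 0.01% saponin, for day-3 walls, or 0.2% Triton X-100, for day-1 walls and an extraction control. Cysts will be located by transmitted light and verified with a bradyzoite marker.

The endpoint is cysts with peripheral signal divided by cysts imaged, calculated for each protein, age and treatment. A protein will count as temporary only if this fraction declines in the primary preparation. Declines seen only with continuous detergent will be flagged as probable extraction. Dark interiors will not be scored as absence, since antibody access may be poor. Evidence across proteins and strains is limited, so each protein will first be piloted at days 1 and 10.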